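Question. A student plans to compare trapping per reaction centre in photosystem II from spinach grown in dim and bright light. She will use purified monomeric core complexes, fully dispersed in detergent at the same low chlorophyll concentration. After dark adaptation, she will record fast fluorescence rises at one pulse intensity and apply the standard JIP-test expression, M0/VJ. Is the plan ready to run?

Model answer. Unequal reabsorption of fluorescence is the familiar objection, but the samples are dilute and matched for chlorophyll.

The expression fixes one process at zero, and if that process occurs, the calculated quantity must absorb it. Folding rates of fluorescent proteins are probably skewed in this way when a model ignores slow maturation of their light-emitting group. Here the excluded process is transfer of excitation from closed centres to open ones. In leaves, growth light can apparently alter it enough to create or reverse differences in trapping.

Such transfer requires another centre joined through closely spaced pigments. Each dispersed monomer holds a single centre, far from any other, so the units really are independent, however the spinach was grown. She should proceed as planned, comparing M0/VJ between the preparations without a connectivity correction.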